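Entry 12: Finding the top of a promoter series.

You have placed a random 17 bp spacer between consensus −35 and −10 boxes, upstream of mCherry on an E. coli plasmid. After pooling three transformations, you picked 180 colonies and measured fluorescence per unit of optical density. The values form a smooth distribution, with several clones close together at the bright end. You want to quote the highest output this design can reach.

Check survival before quoting a maximum. Near-optimal libraries can lose most variants before colonies form, and further picking cannot recover them.

Assemble your library alongside a 15 bp spacer version and the random region without boxes. Use equal DNA amounts, one batch of competent cells and replicate assemblies. Divide library colony yield by each control's yield. A shortfall beyond replicate variation suggests selection.

Sequence several dozen clones from each library. Compare motif frequencies with the promoterless set and with chance, which is 1/4^k for k bases at a fixed position. An enriched motif, such as the extended −10, may rescue cells by lowering transcription. Test it by fixing it in an otherwise random library.

Weaker translation may not help. Rebuild with a weaker ribosome binding site, recloning your best promoter as a reference. Stronger promoters appearing would implicate protein burden, but an unchanged ceiling proves no maximum.

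The evidence covers only one host, vector and reporter, so let your controls decide. If they match the library, use ordinary statistics. Otherwise, quote your top value as the strongest recoverable, a lower bound.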